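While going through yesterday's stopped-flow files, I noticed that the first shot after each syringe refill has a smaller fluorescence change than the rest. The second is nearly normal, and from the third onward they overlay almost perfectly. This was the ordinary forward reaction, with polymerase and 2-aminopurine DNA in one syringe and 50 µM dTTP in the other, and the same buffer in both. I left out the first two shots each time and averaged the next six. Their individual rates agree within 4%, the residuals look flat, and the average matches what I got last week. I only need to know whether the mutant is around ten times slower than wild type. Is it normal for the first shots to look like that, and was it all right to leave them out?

Yes, that's normal, and leaving them out was fine. After a refill, the lines between the syringes and the mixer still hold older solution, which may be diluted with wash buffer or partly reacted by diffusion at the mixer. The first shot or two push that through, giving a smaller signal change. Recovery by the third shot is just what you'd expect.

You also dropped the same shots every time, so you weren't picking traces by their results. With six rates agreeing within 4%, flat residuals and a match to last week, you have ample precision to see a tenfold difference, and there's no need to repeat anything.

For the mutant, I'd do the following:

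1. Keep the same routine of discarding two shots and averaging six, with the same DNA, concentrations, buffer and temperature. Run wild type in the same session if convenient, and rinse well between proteins so that it doesn't contribute a fast phase to the mutant traces.
2. Lengthen the recording to cover at least five or six half-lives, which means about ten times your current window if the prediction holds. A logarithmic time base is handy while you find the rate.
3. If the traces run for many seconds, take one shot against buffer without dTTP over the same window, so you can see whether 2-aminopurine bleaching adds any drift.
4. Compare the fitted rates, since a mutation can change the fluorescence amplitude without changing the speed.

Report the result as a difference in observed rate at 50 µM dTTP. You would only need a dTTP titration if you later wanted to know whether it comes from weaker nucleotide binding or a lower maximum rate. For your methods, it's enough to say that the first two shots after each refill were discarded to prime the lines.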